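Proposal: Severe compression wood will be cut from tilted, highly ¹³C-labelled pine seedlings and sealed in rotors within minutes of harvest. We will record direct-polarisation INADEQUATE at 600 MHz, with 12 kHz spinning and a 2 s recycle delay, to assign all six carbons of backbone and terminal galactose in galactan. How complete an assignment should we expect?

Review: Most readers will ask about drying damage, but sealing the wood at harvest answers them.

The weaker point is that fast recycling favours whatever moves, and the target is simply assumed to do so. Even in its native state, a polymer can be locked into many slightly different shapes, each with slightly different shifts. Compression-wood galactan is such a case, and fresh tissue can hold under half the water of normal wood. Expect broad backbone C3 and C4 signals and partly resolved terminal C4 and C5, with much of the rest lost under cellulose.

I recommend replacing INADEQUATE with cross-polarisation proton-driven spin diffusion, using 1 ms ramped contact and 30 ms mixing. Acquire and process opposite wood identically as a galactan-poor reference. Subtract its slices from those of compression wood at the two galactose C4 shifts, 78.5 ppm (4-linked) and 69.5 ppm (terminal). Begin with the 89 ppm cellulose signals matched, and check that each difference keeps a full galactose pattern as the scaling varies.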